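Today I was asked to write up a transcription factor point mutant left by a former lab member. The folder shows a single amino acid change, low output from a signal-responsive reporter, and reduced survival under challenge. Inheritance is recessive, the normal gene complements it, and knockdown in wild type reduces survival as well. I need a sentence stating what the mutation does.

A missing factor and one jammed in its repressing state both fail to induce protective genes, so survival can't separate them. The jammed form, a gain of function, can even be recessive and rescuable.

I therefore need verified knockdown in the mutant, with vector-only and wild-type comparisons. If taking the protein away raises the reporter, it was actively doing harm. To learn its ordinary role, I'll compare target transcripts in nulls and wild type, both at rest and after stimulation. Until then, my sentence will give the phenotypes and leave the class open.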